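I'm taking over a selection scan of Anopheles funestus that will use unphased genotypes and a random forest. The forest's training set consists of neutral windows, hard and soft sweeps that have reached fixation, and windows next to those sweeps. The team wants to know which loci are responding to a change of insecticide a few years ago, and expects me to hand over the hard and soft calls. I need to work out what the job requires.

A few years may leave favored alleles well short of fixation, and this forest has never seen such a case. A convolutional network with the same training gap misses most centered partial hard sweeps in simulated mosquitoes. It mostly calls them linked, so I can't count on the soft calls to catch them.

Would a forest on unphased genotypes do that too? It might, but labs disagree in what they find, and I'm changing both the learner and the input. I'll simulate 400 centered hard sweeps apiece at frequencies of 0.3, 0.6 and 0.9 under our demographic model, plus neutral and fixed controls. Then I'll discard phase and process them exactly like the real samples.

If many come back linked, neutral or soft, I'll retrain with partial hard, partial soft and a linked category for each. That gives the network most of its missed sweeps back at little cost, though without phased statistics such as iHS my gain could be smaller. The new forest gets the job if it detects more held-out sweeps without appreciably more false alarms or errors on the old categories.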